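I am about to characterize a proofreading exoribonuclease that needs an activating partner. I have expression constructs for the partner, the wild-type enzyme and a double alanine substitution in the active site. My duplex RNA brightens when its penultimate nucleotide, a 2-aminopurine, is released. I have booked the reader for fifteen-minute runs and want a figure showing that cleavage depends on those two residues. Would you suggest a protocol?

Book a longer session, because you need to measure whether the substitution abolishes activity. Even for the much-used SARS-CoV-2 nsp14 D90A/E92A mutant, findings differ between laboratories, and yours could go either way.

Purify the subunits separately. Set up RNA without enzyme as your zero, followed by partner alone, each nuclease alone and each nuclease with partner, keeping concentrations matched. Begin with 10 µM duplex, 0.05 µM nuclease, 0.5 µM partner and 2 mM magnesium at 30°C. Use 310 nm excitation and 380 nm emission.

Continue for several times as long as wild type takes to finish. Two nucleotides must come off before your signal appears, so a slow enzyme could spend all fifteen minutes in its lag. Compare lags and the subsequent slopes per unit enzyme.

Should the mutant mixture rise, consult the single-protein wells before blaming stray RNase. Similar activity there points to contamination. Flat wells favor catalysis by the complex, although they cannot rule out wild-type carryover. Test the same preparation by FRET or gel, and caption the figure with your conditions, detection limit and whether activity was detected.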